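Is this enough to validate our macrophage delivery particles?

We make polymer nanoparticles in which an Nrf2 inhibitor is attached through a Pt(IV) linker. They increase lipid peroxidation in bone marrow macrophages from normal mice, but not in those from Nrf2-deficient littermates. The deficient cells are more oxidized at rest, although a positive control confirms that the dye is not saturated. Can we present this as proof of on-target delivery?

**Accepted answer:** Your signal appears after a macrophage engulfs particles, reduces the linker and responds to the freed cargo. Nrf2 deficiency could interrupt any of those stages. In particular, it can curtail cystine import and so slow platinum reduction. Cells full of unopened particles could give your result, including the high resting value and responsive dye.

Settle it by following the cargo in both genotypes at several times. Quantify cellular platinum by ICP-MS for uptake, then divide DNA-bound platinum by that total to track release. A lower ratio at similar uptake points to poor activation. Matching uptake and release would back your on-target claim.

Run free cisplatin too, alone and with free inhibitor at equivalent doses, plus inhibitor-only and vehicle wells. If cisplatin, which bypasses reduction, works in deficient cells, suspect delivery.

A glutathione kit is no shortcut, since protein cysteines can also reduce Pt(IV). Published findings are inconsistent and may not transfer to particles, so check whether buthionine sulfoximine changes uptake and release in normal macrophages. Meanwhile, claim only that deficient cells did not respond.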